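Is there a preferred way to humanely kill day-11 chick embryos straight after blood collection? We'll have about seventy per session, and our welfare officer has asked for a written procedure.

I would use immediate decapitation with sharp scissors. It is quick, easy to verify and practical for seventy embryos. Day 11 precedes legal protection in many jurisdictions, but some institutions apply welfare rules from halfway through incubation, so have your officer confirm the local requirement.

The procedure could read: "A trained operator opens and samples one egg at a time. Immediately after blood collection, lift the embryo into a Petri dish with blunt forceps and sever the neck in one cut. Confirm complete separation of the head before proceeding. Treat unsuccessfully sampled and surplus embryos in the same way. Record the date, embryonic age, number, method and operator, and reconcile the total against eggs used. Bag and freeze remains for incineration, using the cytotoxic waste route where treatments require it."

If you need intact embryos, use a pentobarbital overdose, with the dose, route and confirmation of death agreed with your vet. Chilling and carbon dioxide are poor choices for opened eggs because both act slowly, and embryos tolerate high carbon dioxide levels.

Two people make the session much easier, with one collecting and smearing while the other kills and records, so no embryo waits while a slide is made. Keep spare scissors ready and swap roles periodically.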